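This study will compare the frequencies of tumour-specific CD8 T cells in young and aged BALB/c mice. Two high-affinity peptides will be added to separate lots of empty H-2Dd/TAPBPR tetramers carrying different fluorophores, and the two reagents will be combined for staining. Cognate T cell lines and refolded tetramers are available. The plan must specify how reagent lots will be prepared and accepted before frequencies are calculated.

Load every lot overnight, and accept it only after confirming chaperone removal. One-hour loading leaves TAPBPR attached despite exhaustive washing, and more than doubles the tetramer needed for half-maximal staining. Because this rests on a single peptide, both of ours will be checked.

Lots will receive a tenfold molar excess of peptide at 4 °C. After overnight incubation, they will be blocked with a tenfold molar excess of biotin for one hour at room temperature and washed separately with 1,000 volumes of PBS on 100 kDa filters.

SDS-PAGE beside a no-peptide control must show loss of the TAPBPR band. A persistent band will prompt checks of washing and peptide binding. Working concentrations will come from titrations beside refolded and irrelevant-peptide tetramers.

TAPBPR acts catalytically, so a clean gel cannot exclude exchange. A washed sample of each lot will be offered the other peptide and must not stain that peptide's T cell line. Only lots with neither detectable chaperone nor exchange will be combined and used for the age comparison.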